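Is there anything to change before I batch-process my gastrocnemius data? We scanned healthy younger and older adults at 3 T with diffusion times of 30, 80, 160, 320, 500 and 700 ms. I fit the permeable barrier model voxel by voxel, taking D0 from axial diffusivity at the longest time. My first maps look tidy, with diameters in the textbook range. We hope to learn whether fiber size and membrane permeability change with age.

Taking D0 from axial diffusivity is a common shortcut, but it probably puts D0 about 10% too high. The radial signal then appears more restricted than it is, so membrane time τ drops and density ζ climbs. Permeability rises, and diameter can lose tens of micrometers. Limiting τ alone won't repair the diameters, so do the following.

1. Average each person's radial diffusivity over a large gastrocnemius region at every time, and fit D0, τ and ζ freely.
2. Divide that D0 by their mean axial diffusivity from 80 to 700 ms. Expect roughly 0.9, with D0 near 1.6 µm²/ms. Those figures come from one scanner without histology, so use your own ratio.
3. Set each person's D0 to the cohort ratio times their axial mean. Don't go lower for safety, because undershooting inflates diameter steeply.
4. Confine τ around your regional estimates. For healthy legs, 350–750 ms is reasonable.
5. Build 100 random dictionaries of 1,000 model curves each, with ζ from 0.1 to 3 and independent noise matched to your scans. Find each voxel's best match in every dictionary and take the median.
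6. Compute diameter as 2√(D0·τ)/ζ.
7. Overlay your histograms on those from randomly drawn parameters. Chance alone gives diameters mostly within 25–100 µm, so textbook agreement proves little.
8. Rerun with D0 moved by ±10%. A pile of τ values at the lower limit suggests excessive D0, while a pile at the upper limit suggests the reverse.
9. Cross-check against step 1, since smoother maps need not be more accurate.

Address aging through diameter, whose rankings tolerate a shared D0 error better than its absolute values do. Drop the physiological permeability claim. Because κ = √(D0/(4τ)), a D0 of 1.6 µm²/ms and those limits allow only 23–34 µm/s, and any age difference in axial diffusivity will carry straight into it.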